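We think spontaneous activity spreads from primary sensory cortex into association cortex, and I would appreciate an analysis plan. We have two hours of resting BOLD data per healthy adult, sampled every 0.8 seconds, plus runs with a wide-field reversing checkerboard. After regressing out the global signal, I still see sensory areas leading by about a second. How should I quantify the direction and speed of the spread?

A speed calculated now could present slow vascular responses as neural propagation. Your lag most likely reflects local hemodynamic timing, which varies by seconds, far more than arterial arrival does. Global regression, even with voxelwise shifts, leaves this problem in place because each network's signal carries similar delays.

1. Return to the data before regression, filter to 0.01–0.1 Hz, and upsample to about 0.2 seconds.
2. Find each voxel's best-correlating shift against the gray matter mean within ±6 seconds. Keep peaks above about 0.3, checked against an autocorrelation-adjusted null.
3. Map checkerboard lags against the activated region's mean.
4. Extract networks by spatial and then temporal independent component analysis, and map lags against each network's own time course.
5. Center these maps, correlate each with the global map over shared voxels, and test the Fisher-transformed values across participants.

The checkerboard matters most, since a similar pattern under synchronous drive shows that no traveling trigger is required. Published findings are mixed, so verify this in your participants. Then subtract regional hemodynamic timing, approximated by the global lag map, and consider only the remaining delays as candidates for propagation.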